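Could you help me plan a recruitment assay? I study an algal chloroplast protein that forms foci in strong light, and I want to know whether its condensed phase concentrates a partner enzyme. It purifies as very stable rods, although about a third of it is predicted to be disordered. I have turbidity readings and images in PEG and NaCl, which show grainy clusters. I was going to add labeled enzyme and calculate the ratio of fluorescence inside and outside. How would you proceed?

Crowding a stable oligomer can produce aggregates even when its separated subunits can form droplets. Your rods may hold their flexible regions in a folded state, so your ratio could measure enzyme sticking to clumped rods. Start by obtaining droplets from disassembled protein.

First, track light scattering and circular dichroism across increasing urea. You want the earliest point where rods are gone and the core remains folded. A modest drop in helicity is expected, but extra urea costs you condensation. Abandon this plan if unfolding comes first or the assembled state is what condenses.

Second, dissociate the rods before they encounter PEG or salt, and hold urea at your chosen level afterward. The added solution must contain (final urea − f × premix urea)/(1 − f), where f is the premix's share of the volume. For 3 M, combine 12 µL of 50 µM protein in 4 M urea with 8 µL of 1.5 M urea, 250 mM NaCl and 25% PEG 8000, all in 20 mM HEPES, pH 7.6. That target is borrowed from one other protein, so trust your titration over it.

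Third, prepare companion protein samples in plain buffer, urea alone, and PEG with salt. Keep everything at room temperature, measure turbidity at 350 nm five minutes in, and classify by differential interference contrast at fifteen minutes. Scattering alone cannot identify droplets.

Fourth, make a mutant that cannot build rods. Droplets without urea would implicate disassembly rather than denaturation. Vary its concentration and the salt to locate reliable conditions, since a map made in urea probably understates condensation. Check fluidity through fusion or photobleaching, as spheres can gel.

Finally, measure recruitment in those urea-free mutant droplets, because urea could unfold your enzyme or weaken its binding. Enrichment would show what the proteins can do together, while the chloroplast foci would need separate evidence.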